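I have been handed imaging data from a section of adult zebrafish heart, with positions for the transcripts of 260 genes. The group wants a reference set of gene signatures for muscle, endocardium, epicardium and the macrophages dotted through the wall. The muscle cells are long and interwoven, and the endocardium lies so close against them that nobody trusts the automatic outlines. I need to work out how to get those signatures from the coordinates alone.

Independent component analysis on square bins should suit this, because it unmixes overlapping sources. What I need in each bin is enough transcripts for macrophage genes to vary together. Shrinking bins to one macrophage's size could leave me with components that are merely individual genes.

About 40 µm is a sensible guess, but I have little basis for assuming that it suits fish heart. The lower limit probably shifts with panel size, detection efficiency and cell density, so I will try 10, 20, 30, 40, 60 and 90 µm.

For each grid, I will drop bins under five transcripts, apply sctransform to all genes, and fit about 100 FastICA components. After orienting their most extreme weights positively, I will keep components with kurtosis above 3, standardize the loadings within each, and count genes with |z| ≥ 3.

Those counts decide the width. I will plot the fractions of components having one such gene and at most three, then stay safely above the width where they shoot up, while still resolving the wall. Macrophages must show several coherent markers before I hand anything over.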